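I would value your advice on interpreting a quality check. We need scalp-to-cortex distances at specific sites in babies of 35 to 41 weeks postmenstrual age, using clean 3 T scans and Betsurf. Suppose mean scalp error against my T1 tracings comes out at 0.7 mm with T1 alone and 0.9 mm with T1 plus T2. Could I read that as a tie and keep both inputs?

Most people would compare the means and call the gap negligible. However, adding T2 can more than double this fitter's 95th-percentile error while raising its mean by just a fraction of a millimetre. Your sites could lie in the bad patches.

First, map the errors and calculate the 95th percentile and maximum for each surface.

Next, threshold T1 automatically, because merely removing T2 can leave the maximum almost unchanged. For each cutoff, find the proportions of voxels below and above it, w0 and w1, and their mean intensities, m0 and m1. Take the cutoff with the largest w0 × w1 × (m0 − m1)², then fill the outline in three planes. This can bring the maximum down to around a third of the T1-only fit's at nearly the same mean, though it still exceeds disagreement between raters.

Your numbers would not explain the penalty. Weak T2 scalp contrast and a reference that favours T1 are both possibilities, so reconsider T2 only if it helps against tracings on each contrast.

Inspect the thresholded outline beside the T1-only fit, then measure your distances from the thresholded one.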